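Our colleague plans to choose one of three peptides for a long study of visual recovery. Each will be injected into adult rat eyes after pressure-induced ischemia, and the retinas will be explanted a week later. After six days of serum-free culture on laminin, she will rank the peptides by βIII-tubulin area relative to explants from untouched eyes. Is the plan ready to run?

The readout should change first. Explants from ischemic, injected eyes produce extra glia, and dozens per explant carry βIII-tubulin, against a handful from untouched eyes. Area includes them to an unknown degree, so the winning peptide might not grow the most axons. She should add GFAP and nuclear stains and, blinded, count tubulin-positive, GFAP-negative fibers passing 200 µm from the edge all the way around. Fibers lying on glia need tracing, since erasing GFAP pixels erases axons too. This is a working method, recommended without a head-to-head comparison with area. Choose the peptide on those counts.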